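When does "no effect" mean "no effect yet"? Reactive ceramics for bone repair can leave red blood cells intact in a one-hour test but destroy many overnight, possibly by steadily changing the liquid around them. The quick test passes a damaging material.

Similarly, brain slices from old rats seem poor at weakening their synapses four hours after cutting, but nearly match younger tissue by six. Shifting calcium levels may be responsible. In both cases, the measurement comes before the response has developed.

**Exercise**

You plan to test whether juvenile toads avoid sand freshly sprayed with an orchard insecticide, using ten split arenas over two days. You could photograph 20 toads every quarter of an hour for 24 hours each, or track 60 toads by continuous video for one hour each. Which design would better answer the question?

**Solution**

One design buys precision by finishing early, which makes slow responses indistinguishable from missing ones. Its hour matches the quick blood test, and toads that haven't begun exploring match the lagging slices. It would lean towards "no preference", suggesting that toads stay on ground that they would eventually leave.

Take the first design. A product clearly avoided over a day can give about 50% occupancy in the opening hour. Extra animals only tighten the confidence interval around that inconclusive early value, and extra frames cannot replace missing hours. Use infrared for the night, verify visits to both sides, and prolong the test if cumulative occupancy is still changing.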